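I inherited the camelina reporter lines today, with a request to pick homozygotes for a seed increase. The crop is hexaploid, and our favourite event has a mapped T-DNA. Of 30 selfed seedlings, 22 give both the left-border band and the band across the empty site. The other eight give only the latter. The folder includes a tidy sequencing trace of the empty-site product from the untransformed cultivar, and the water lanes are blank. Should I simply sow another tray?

I should first ask whether I already have homozygotes. Under disomic inheritance, a third of my carriers ought to qualify, and missing them all has probability (2/3)^22, roughly one in 7,500.

That tidy trace came from DNA with a perfect template to outcompete the other subgenomes. A homozygote has no amplifiable target, leaving my primers free to copy an equally long homeolog. Neither control tests that situation. I don't know how common this is, but with close copies present and no proven homozygote showing an empty lane, I have to check.

My priority is to **sequence the empty-site bands from the double-positive seedlings**. To interpret them, I'll align the target, homeologs and paralogs, mark the distinguishing positions, and add the genomic stretch of the border product. Target bases will support a hemizygous call. Homeolog bases throughout will mean a probable homozygote. Meanwhile, I'll try the right border, which nobody has tested.

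If I find homeolog reads, I'll order primers whose 3' ends mismatch those copies more strongly, moving outward if necessary and keeping diagnostic bases between them. I'll accept the new pair once the band vanishes from my candidates and persists in their hemizygous siblings. DNA from one homozygote will then go on every plate as a negative control.

If every read is the true target, the missing class points to the event itself, and a failed right border would add to my suspicion. It could carry a lethal deletion or rearrangement, although I wouldn't have proved that. I would stop expecting Mendelian segregation and move to another event.

Before the seed increase, I'll self the chosen plant and run border PCR on about 16 offspring grown without selection. All should be positive, whereas an ordinary hemizygote would give at least one negative 99% of the time. I won't rely on resistance, because a second T-DNA could provide it.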